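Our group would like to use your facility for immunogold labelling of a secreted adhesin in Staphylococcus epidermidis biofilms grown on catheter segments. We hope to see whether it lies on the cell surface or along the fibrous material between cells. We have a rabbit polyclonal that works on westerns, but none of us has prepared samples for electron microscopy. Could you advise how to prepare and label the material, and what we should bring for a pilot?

I'd label the intact biofilm on the catheter before any dehydration or resin, which preserves antigenicity, then use SEM with backscatter detection to see gold on cells and fibres.

For the pilot:

- Split the segments lengthwise, rinse gently and keep them wet.
- Fix for an hour in 4% formaldehyde with 0.1% glutaraldehyde in phosphate buffer.
- Quench with 50 mM glycine, then block with 1% BSA and 5% goat serum.
- Try the primary at 1:50 and 1:200 overnight at 4°C, wash, then apply 10 nm gold anti-rabbit for an hour.
- Wash and postfix in 2.5% glutaraldehyde, ready for dehydration, critical point drying and carbon coating.

Bring about eight segments in buffer after the first fixation, the antibody, your western and details of the catheter material. Controls should include no primary, pre-immune serum and ideally a deletion mutant, since rabbit sera often recognise staphylococci.

Try immunofluorescence with the same fixation first, because antibodies that work on westerns can miss folded protein. If it fails, omit the glutaraldehyde.

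Drying collapses matrix into fibres, so compare the gold pattern with those hydrated images. If you need the biofilm interior or finer cell wall localisation, the next step is TEM of labelled LR White sections.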